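When a system is tested only at rest, interference with its response to a challenge can go unseen.

Human cells under stress gather RNA and protein into bodies called stress granules. Splicing inhibitors prevent this, probably by depleting messenger RNA in the cytoplasm. Unstressed cells make almost no granules anyway, so the loss appears only when treated and untreated cells both receive a stressor, such as arsenite.

What carries over is the design: compare treatment with control, both with and without the challenge.

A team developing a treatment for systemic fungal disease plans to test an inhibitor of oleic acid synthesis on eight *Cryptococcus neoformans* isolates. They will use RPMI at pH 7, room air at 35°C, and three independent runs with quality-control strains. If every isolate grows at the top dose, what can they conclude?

Every run omits the same feature of real use, so a weakness that depends on it would be missed every time.

- The splicing inhibitor corresponds to the antifungal.
- Resting cells correspond to yeast in air, at 0.04% CO2.
- Arsenite corresponds to tissue CO2, at about 5%.

The team could therefore underestimate the drug and wrongly abandon the species. They can conclude only that it is inactive in air.

Blocking unsaturated fatty acid synthesis can inhibit *C. neoformans* in CO2 while seeming useless in air. Membrane remodelling is the probable cause, and few compounds have been examined. The team should incubate paired plates in air and 5% CO2, both at 35°C for 72 hours. Because CO2 alone slows some isolates, they need adequate drug-free growth in each atmosphere. Only failure in both justifies deprioritising the species.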